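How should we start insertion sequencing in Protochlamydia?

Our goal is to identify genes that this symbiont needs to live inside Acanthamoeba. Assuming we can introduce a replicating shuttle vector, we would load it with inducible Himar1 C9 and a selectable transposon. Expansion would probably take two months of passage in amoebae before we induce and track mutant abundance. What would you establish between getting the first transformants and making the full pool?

Establish that they can last those two months. In a strain of the related Chlamydia trachomatis, transformants with C9 and its transposon on one replicating vector die out after approximately four to six passages under selection, even without inducer. Those carrying Himar1 E137K multiply and acquire insertions. Neither outcome is established for Protochlamydia, so test your own system.

Maintain a few independent, uninduced transformants and a thriving empty-vector line for the whole two months. Use the backbone's antibiotic, since resistance from the transposon can outlast the plasmid. Count inclusions in a consistent sample of amoebae at each passage.

Should C9 give no transformants, or lines that wane while the control grows, try E137K with glutamine retained at 131, regulated by both an inducible promoter and a riboswitch. Repeat the passage test, and go weaker still if that version also wanes.

Make your pool with the strongest enzyme whose lines track the control and contain more distinct chromosomal insertions after induction than without it.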